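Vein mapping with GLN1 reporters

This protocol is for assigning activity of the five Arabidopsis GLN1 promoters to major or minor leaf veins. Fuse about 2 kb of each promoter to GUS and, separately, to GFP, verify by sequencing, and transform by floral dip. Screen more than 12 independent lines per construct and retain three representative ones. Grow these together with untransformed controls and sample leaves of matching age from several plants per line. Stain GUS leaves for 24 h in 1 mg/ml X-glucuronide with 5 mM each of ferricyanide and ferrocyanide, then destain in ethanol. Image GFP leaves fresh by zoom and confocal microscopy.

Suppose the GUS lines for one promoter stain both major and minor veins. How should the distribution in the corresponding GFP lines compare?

The two reporters respond to different things. GUS gives a precipitate that accumulates over 24 hours of enzyme turnover, whereas GFP shows the protein present at that moment, without amplification. Both reflect the same promoter, so the question is whether either could invent or hide a whole class of veins.

Could minor veins turn blue if the promoter were silent there? The soluble GUS intermediate can diffuse before it dimerizes, and a long incubation deepens any halo. However, 5 mM ferricyanide and ferrocyanide promote rapid oxidation close to the source. To mislead you, product would have to travel hundreds of micrometres or more and settle selectively along fine veins. Leakage would instead give a haze fading away from the major veins. It could blur which vascular cell type is active, but is very unlikely to draw a minor vein network. Your untransformed leaves cover endogenous staining.

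Could GFP be missed where the promoter is active? Chlorophyll and overlying tissue obscure fluorescence, especially under the zoom microscope, and the midrib is thick. Losing a vein class altogether would require expression there to be near background. That is possible if it barely stains after 24 hours, but clearly stained veins should generally be detectable by confocal microscopy. Conversely, xylem wall autofluorescence could mimic GFP, but it would also appear in untransformed leaves at identical settings.

I would expect the GFP lines to show the same distribution, with signal in both major and minor veins, although it may look fainter and more tightly confined than the blue stain. Relative brightness need not match, because prolonged GUS staining compresses differences. Agreement across your independent lines would support assigning the promoter to both classes. If one class looks dark under the zoom microscope, check it by confocal from the abaxial side before scoring it negative.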